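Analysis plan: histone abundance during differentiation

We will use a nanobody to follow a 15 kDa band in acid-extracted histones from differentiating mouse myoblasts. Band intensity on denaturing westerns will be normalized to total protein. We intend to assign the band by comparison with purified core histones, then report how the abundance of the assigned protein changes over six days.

Acid extracts contain both H2A and H2B, natural partners that migrate close together near 15 kDa. The band therefore cannot be assumed to report one protein. Chromatibody gives a band here while binding only the heterodimer, a specificity that holds up repeatedly in ELISA. Because its blot behavior comes from images without quantification and may be peculiar to it, we will test our nanobody directly.

Before analyzing the time course, we will blot single core histones, assembled H2A–H2B at matched amounts per histone, and the extract. Single histones alone could leave a dimer binder unassigned. Signal confined to the pair will trigger an overlay, in which blotted histones are incubated with soluble partner before probing, and an ELISA of subunits and complexes coated at 10 µg/ml. If all purified lanes are blank, a native binding assay will come next.

If one histone reacts alone, we will quantify the band as that histone within the linear range. If partner dependence is confirmed, we will report the target as H2A–H2B and measure abundance with conventional antibodies against each subunit.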